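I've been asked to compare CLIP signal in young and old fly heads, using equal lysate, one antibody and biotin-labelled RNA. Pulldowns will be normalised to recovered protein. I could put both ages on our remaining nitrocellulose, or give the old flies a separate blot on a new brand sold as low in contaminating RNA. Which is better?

Protein abundance might change with age, but the normalisation covers that. What bothers me is changing a supposedly neutral support along with the biology. Surfaces pick up molecules uninvited, just as beads used to hold vesicles during RNA loading collect RNA that then passes for cargo. If the new membrane keeps more loose RNA, I could conclude that binding rises with age.

I'll put both ages on one product. In standard CLIP, retention of non-crosslinked RNA varies between products, for unknown reasons, and is typically about 8% of the signal. A less contaminated membrane can retain more. I don't know the figure for flies, so each age gets an equal unirradiated sample on the same blot. I'll compare background-subtracted signals at one unsaturated exposure, and investigate any UV gain below about fivefold.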